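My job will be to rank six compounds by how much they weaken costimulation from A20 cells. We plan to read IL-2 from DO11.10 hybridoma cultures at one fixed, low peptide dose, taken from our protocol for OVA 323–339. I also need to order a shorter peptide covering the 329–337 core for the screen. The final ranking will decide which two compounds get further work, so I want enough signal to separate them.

My ranking depends on the new peptide working at the old molar dose. The obvious trim, leaving two residues before the core, would cost around sevenfold in potency and a third of maximal IL-2. My untreated wells could then sit near background, leaving little inhibition to measure. Adding two glycines would still leave potency three- to fourfold down. Four native residues ahead of 329 preserve full activity, even with the overlapping register present. I will therefore order native 325–337 with a C-terminal amide and run all six compounds with that.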